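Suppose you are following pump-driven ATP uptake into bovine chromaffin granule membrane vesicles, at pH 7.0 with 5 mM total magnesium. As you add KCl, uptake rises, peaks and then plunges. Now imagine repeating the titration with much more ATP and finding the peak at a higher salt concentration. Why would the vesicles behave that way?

The chloride optimum does follow ATP, from around 5 mM chloride at 1 mM ATP to around 20 at 8. ATP might hinder chloride binding to the transporter, or it might lower free magnesium, but neither explanation is established. The plunge has no known cause. You cannot blame lost membrane potential, because that signal largely persists. So, at the bench, keep out phosphoenolpyruvate and millimolar sulfate or phosphate, which all inhibit uptake, and whenever you change ATP substantially, move chloride along that nearly straight line with it.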